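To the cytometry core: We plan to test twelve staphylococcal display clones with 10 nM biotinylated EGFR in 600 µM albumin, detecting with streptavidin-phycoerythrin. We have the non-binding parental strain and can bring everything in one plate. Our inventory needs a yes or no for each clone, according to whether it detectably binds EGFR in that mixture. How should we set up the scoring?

Your albumin vastly outnumbers your target, and anything so plentiful can shift an assay through otherwise trivial effects. In this format it can raise the signal of target binders, which misleads people who compare brightness across albumin concentrations to judge affinity or partial competition.

However, that rise leaves non-binders at background. It may well brighten your positives, but they will still be cells that have bound EGFR in albumin, which is all that your inventory records.

Ordinary scoring against negatives will do. Stain the twelve clones and the parent in the same mixture, include the usual wells without target, and enter yes for each clone that is clearly above both.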